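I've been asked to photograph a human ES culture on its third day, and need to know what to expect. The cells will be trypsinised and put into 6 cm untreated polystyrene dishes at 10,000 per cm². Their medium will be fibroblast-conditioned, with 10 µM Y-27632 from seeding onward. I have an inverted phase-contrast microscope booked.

Death after dissociation is the obvious fear, but the inhibitor is there to limit that.

What I shouldn't do is predict the culture's shape from the label on the dish. Whether cells stick to a surface, or to one another, also depends on what surrounds them, and a drug acting on their contractile machinery can alter both. Here ROCK inhibition weakens junctions that need myosin II. It also allows attachment, for reasons still unresolved, probably with help from factors in the conditioned medium. If I searched for floating balls, I could report a thriving culture as a failure.

With this medium, dose and sparse seeding, I should expect cells attached to the untreated plastic, mostly apart and still self-renewing. Matrigel would preserve colonies, and mTeSR on this plastic would leave cells unattached. I'll focus on the dish surface, looking for compact cells with large nuclei, and then stain for Oct3/4 and Nanog before anyone calls the scattering differentiation.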